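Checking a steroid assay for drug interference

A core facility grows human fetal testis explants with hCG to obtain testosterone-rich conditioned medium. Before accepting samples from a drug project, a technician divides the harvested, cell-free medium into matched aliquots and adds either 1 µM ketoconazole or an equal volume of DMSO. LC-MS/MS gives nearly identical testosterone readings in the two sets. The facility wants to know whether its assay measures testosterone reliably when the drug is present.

Testosterone in conditioned medium reflects what living cells secreted before collection. Ketoconazole lowers it by inhibiting synthesis, and hCG raises it by stimulating Leydig cells. When both reach living explants, hCG can conceal the inhibition, which is why deficiency models reserve it for a separate arm. Evidence on that interaction is limited and mixed across laboratories, so anyone treating tissue should check suppression with and without hCG before including it.

Here, however, the drug was added after the medium had left the tissue. There was no synthesis to inhibit and no cell for hCG to stimulate. The standard interference calculation is appropriate.

For each pair, calculate percentage bias as 100 × (drug aliquot − vehicle aliquot)/vehicle aliquot. Compare the mean and its confidence interval with the facility's preset limits, inspect the internal standard signal, and repeat near the lowest concentration expected in real samples. Agreement within those limits means that ketoconazole does not materially disturb the measurement. The facility can keep using hCG to produce its test material.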